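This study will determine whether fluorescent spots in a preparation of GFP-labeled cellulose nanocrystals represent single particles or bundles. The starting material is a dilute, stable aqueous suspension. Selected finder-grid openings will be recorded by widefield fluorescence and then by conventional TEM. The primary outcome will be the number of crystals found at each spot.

Counts will come only from grids prepared with 1% gelatin. In water alone, even well-dispersed crystals can migrate and aggregate during drying, so singles could be scored as bundles. Gelatin preserves their spacing and signal while allowing TEM detection. We will blend the sample with an equal mass of 2% gelatin, incubate for 15 minutes at 45 °C, cool, apply and blot. Fluorescence will be captured straight away, and grids will enter TEM dry and unstained. Because validation is sparse, we will require matching surrounding patterns and report all unmatched spots.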